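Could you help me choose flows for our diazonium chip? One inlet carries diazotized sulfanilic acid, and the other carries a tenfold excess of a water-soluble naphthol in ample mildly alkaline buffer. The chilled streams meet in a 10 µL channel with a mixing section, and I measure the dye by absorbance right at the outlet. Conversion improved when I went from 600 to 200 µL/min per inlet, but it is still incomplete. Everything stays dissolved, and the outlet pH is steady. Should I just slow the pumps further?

Yes, slow them down. Longer residence can backfire in diazonium chips that use iodide to generate aryl radicals for grafting, because the iodine formed alongside them builds up and traps them. Your second stream is a naphthol, which reacts by ordinary azo coupling. That route needs no radicals and makes no iodine, and your buffer handles the acid released. More time should give more conversion until it levels off.

1. Work out residence from the channel volume and the sum of both flows. You currently have 1.5 seconds.

2. Step down to 100, 50 and 25 µL/min per inlet, giving 3, 6 and 12 seconds. Keep temperature, concentrations and the inlet ratio constant.

3. After each change, flush several system volumes and wait for a stable signal.

4. Convert absorbance to concentration with a dye standard in the same buffer, staying within the detector's linear range and allowing for the twofold dilution on mixing.

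5. Adopt the fastest flow that meets your conversion target, and collect until you have enough dye.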